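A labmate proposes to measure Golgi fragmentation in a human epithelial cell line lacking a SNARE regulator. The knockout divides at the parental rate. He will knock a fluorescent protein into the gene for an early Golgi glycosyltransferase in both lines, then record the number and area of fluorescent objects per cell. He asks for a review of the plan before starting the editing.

The plan treats the enzyme as a neutral outline of the Golgi, which a trafficking knockout may not allow. In normally growing ecm9Δ budding yeast, the cis-Golgi enzymes Anp1 and Mnn9 are hard to tag and reduced in purified Golgi. That evidence is limited and does not cover human cells, so he needs to check his own lines.

He should edit the candidate and a locus known to tolerate tagging in both lines in the same session. If the control fails too, the editing procedure needs attention. If just the candidate fails, in just the knockout, another marker or tag is worth attempting. Missing clones would not demonstrate lethality.

Successful editing leaves the measurement still to be checked. A dim but continuous Golgi can break into apparent fragments when thresholded, so he should compare total and object-associated fluorescence between lines. A second glycosyltransferase would be weak confirmation, because both could decline together. I would approve the plan once fragmentation must also be supported by a non-glycosyltransferase marker of the same compartment, such as GM130 for the cis-Golgi.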